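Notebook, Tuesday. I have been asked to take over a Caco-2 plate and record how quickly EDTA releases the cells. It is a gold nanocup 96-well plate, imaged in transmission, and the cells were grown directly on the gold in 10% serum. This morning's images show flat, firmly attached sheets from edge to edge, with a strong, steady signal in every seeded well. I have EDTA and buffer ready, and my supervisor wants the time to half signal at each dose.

Do I need to replate? Bare gold costs signal when cells are scarce or loosely attached, because the sensor reads only next to its surface. In that case I would coat with 100 µg/mL polyethyleneimine, which tends to suit Caco-2 better than poly-L-lysine or collagen IV, wash, and seed 20,000 rather than 10,000. I would check the gain too, since labs disagree. But these sheets are already attached, complete and easy to detect, so there is nothing to fix. I will keep this plate, take a baseline, add EDTA and time the decline against matched controls.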